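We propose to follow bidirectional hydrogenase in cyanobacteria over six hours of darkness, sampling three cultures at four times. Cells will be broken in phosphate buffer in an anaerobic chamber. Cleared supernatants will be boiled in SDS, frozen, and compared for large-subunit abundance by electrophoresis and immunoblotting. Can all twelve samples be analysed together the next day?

Air entering the stored tubes is the obvious concern, but boiling will already have ended all activity.

I paused longer over measuring an enzyme in unfractionated extract. Whatever accompanies a protein can weaken the reaction used to detect it. In benzyl viologen assays, cleared extract gives low hydrogenase rates and stalls even when handled anoxically, probably owing to small inhibitors or residual oxygen. Those assays call for anaerobic desalting followed by 2.5 mM reduced glutathione.

That problem requires the enzyme to be working while surrounded by extract. Your measurement needs no hydrogenase turnover, and electrophoresis and transfer leave the small solutes behind before the antibody arrives. Neither desalting nor glutathione is needed. Freeze the boiled supernatants as proposed, load equal protein, and run all twelve on one gel the next day, treating the three cultures as your replicates.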